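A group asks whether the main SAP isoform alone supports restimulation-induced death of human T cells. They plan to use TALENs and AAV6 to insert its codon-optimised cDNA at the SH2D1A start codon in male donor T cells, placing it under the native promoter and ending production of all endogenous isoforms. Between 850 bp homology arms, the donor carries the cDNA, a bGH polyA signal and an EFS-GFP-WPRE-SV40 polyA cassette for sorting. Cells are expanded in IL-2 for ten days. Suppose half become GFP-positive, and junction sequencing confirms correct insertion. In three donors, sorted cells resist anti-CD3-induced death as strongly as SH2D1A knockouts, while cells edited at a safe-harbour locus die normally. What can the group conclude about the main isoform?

The sorted cells behave like knockouts, and the edit was designed both to remove endogenous SAP and to supply one isoform. The result speaks to that isoform only if the second half worked, so I need to get from the inserted DNA to protein.

The donor could remain episomal or integrate elsewhere and still make GFP. Ten days of expansion should dilute episomes, however, and the junctions show correct targeting. Besides, cells with an intact SH2D1A locus should die normally. Male donors have only one allele, so a second copy isn't confusing matters. The safe-harbour cells argue against editing or culture causing resistance, and three donors make individual variation unlikely.

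Next the native promoter has to produce a message. That message now ends at the bGH signal, without the normal introns or 3′ untranslated region, and has a different codon composition. Any of these changes could alter its production, export, stability or translation. There is also an active EFS promoter just downstream, which could interfere with the native one. Keeping the promoter therefore doesn't guarantee keeping the dose.

GFP can't reassure me, because it comes from a separate transcript with its own promoter and WPRE. A correctly targeted cell could be bright green and make almost no SAP. Junction sequencing wouldn't reveal that either.

Finally, SAP must be abundant enough at restimulation to occupy SLAM-family receptors and compete with inhibitory phosphatases. Too little would give precisely this resistance. A requirement for a minor isoform could too, but it would be surprising if normal amounts of the full-length adaptor gave no rescue whatsoever.

My reading is that the group cannot yet conclude that the main isoform is insufficient, and that the knock-in probably makes too little SAP. I would run one check, a quantitative SAP immunoblot of sorted cells on the day of restimulation, beside the safe-harbour and knockout cells. I am very sure the present data leave sufficiency unresolved, and moderately confident that the blot will show poor expression.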